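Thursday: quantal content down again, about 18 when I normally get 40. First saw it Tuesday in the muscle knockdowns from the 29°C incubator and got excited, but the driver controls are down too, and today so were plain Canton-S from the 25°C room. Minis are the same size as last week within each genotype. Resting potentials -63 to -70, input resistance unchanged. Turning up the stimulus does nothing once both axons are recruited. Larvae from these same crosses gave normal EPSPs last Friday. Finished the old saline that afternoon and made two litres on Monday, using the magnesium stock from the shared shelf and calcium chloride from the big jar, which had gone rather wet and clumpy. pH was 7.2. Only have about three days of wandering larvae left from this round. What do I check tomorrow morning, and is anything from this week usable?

Monday's saline is almost certainly the problem, most likely through low calcium. Wet calcium chloride is partly water by weight, and release depends so steeply on calcium that being 20 to 30% short could halve quantal content. That fits every genotype dropping with normal minis and healthy muscles. The next suspect is too much magnesium from the shared stock, followed by a weighing or dilution slip.

Tomorrow I'd do this, using Canton-S to spare the experimental larvae:

- Make a small fresh batch with bought 1 M calcium chloride solution or an unopened bottle, and magnesium from a different source. Check that the hydrates match the recipe. Borrow some working saline too, if anyone uses the same formulation.
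- Record in Monday's saline, exchange the bath thoroughly, wait five minutes and record again, ideally in the same cell. A return to about 40 in two or three larvae settles it.
- If it recovers, go straight to the knockdowns and driver controls, interleaved. Finding the guilty ingredient can wait, and only takes a batch with new calcium and the shared magnesium.
- If it doesn't, try saline made entirely with another lab's reagents and water, then a fresh suction electrode and their rig.

Don't top up the old batch by guesswork, since you don't know what's in it. Moving the younger vials to 18°C would buy time, but it changes Gal4 activity, so I'd leave them and set new crosses tomorrow as insurance.

This week's EPSPs and quantal contents can't be pooled with other weeks or rescaled. Knockdowns against driver controls in the same batch are a fair exploratory comparison, but Tuesday's drop isn't evidence of a phenotype by itself. Resting potentials, input resistances, mini amplitudes and any morphology should be usable, flagged by batch. Leave out mini frequency, which can depend on calcium.

From now on, use the liquid calcium stock and try each new batch on wild type before the old one runs out.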